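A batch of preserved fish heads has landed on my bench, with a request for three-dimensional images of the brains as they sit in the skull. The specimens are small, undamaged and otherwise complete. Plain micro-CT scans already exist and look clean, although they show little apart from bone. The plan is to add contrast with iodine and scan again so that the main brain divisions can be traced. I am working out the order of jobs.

Those clean scans tell me nothing about what the eyes will do once stained. Lenses accumulate so much iodine that they harden the beam, and the resulting bands and streaks can make neighbouring brain read too low. Calibrating against air and water will not repair a local error.

So the lenses come out first. With the head kept moist, I will nick each eye where cornea meets sclera, sever the suspensory ligament and accommodatory muscle, and lift the lens free without tugging. The eye cups stay, so that the optic nerves and brain are undisturbed.

There is no need to open these small skulls, because stain gets in through the skin, nostrils, mouth and neck. I will use aqueous 1% iodine with 2% potassium iodide (w/v), stirred at room temperature. For a 9 cm bony fish, 50 mL renewed daily for four days is a starting point.

The evidence for the artefact is limited and its size is unknown. I will scan one head at every renewal, watching both the orbits and the slowest brain region.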